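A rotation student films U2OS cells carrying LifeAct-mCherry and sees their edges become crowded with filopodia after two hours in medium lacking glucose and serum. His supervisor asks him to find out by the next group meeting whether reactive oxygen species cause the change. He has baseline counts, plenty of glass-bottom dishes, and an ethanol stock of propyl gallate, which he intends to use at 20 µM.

**1. Use catalase as the main test. Which dishes does this require?**

He should compare starved cells with and without 60 µg/mL catalase, and fed cells with and without 0.2 mM H₂O₂, all for two hours. Propyl gallate should go into additional fed, starved, and starved-plus-catalase dishes, with ethanol matched throughout. He should omit antioxidant antifades and score number separately from length.

**2. Why would his original plan mislead him?**

Propyl gallate raises the number of filopodia on starved cells, tempting him to dismiss oxidants. It probably works as a superoxide dismutase mimic, making more of the extracellular H₂O₂ that carries the signal. That mechanism is inferred and the evidence is sparse, so he should measure the increase himself.

**3. Which outcome supports a role for H₂O₂?**

Catalase should suppress induction, and peroxide should reproduce it. For each independent experiment, mean counts give the fraction inhibited: (starved − starved with catalase) / (starved − fed). Loss of the propyl gallate enhancement with catalase adds support. If catalase fails, oxidants inside the cell remain possible.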